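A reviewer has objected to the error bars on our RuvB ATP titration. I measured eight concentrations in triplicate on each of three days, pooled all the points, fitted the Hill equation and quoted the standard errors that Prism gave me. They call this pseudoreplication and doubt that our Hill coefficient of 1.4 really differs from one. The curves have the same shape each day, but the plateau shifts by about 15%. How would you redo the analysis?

Fit each day separately and use the three Hill coefficients as your replicates. The reviewer is right: wells from one day share dilutions and enzyme, so treating 72 points as independent can overstate your precision.

- Average the triplicates, subtract the no-enzyme blanks and fit with Vmax, half-saturation and Hill coefficient free and the baseline fixed at zero. Separate Vmax values absorb the 15% shift, which is ordinary variation.
- Report all three coefficients with their mean and 95% confidence interval, which is the mean plus or minus 4.30 standard errors. A mean of 1.4 excludes one if the between-day SD is below about 0.16.
- Plot each day's points and curve, and inspect the residuals with the coefficient fixed at one. The same systematic misfit each day supports your case.

A global fit with separate plateaus and shared shape is a useful supplement, but its errors ignore daily variation in the coefficient.

If the interval includes one, soften the claim or add a fixed number of runs, say three, ideally using a second prep and more points below half-saturation. Keep magnesium in excess and use initial rates, since substrate depletion can steepen the curve.

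Thank the reviewer, state how many preps you used, and call any confirmed effect apparent cooperativity, because ATP-dependent RuvB assembly can also produce it.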